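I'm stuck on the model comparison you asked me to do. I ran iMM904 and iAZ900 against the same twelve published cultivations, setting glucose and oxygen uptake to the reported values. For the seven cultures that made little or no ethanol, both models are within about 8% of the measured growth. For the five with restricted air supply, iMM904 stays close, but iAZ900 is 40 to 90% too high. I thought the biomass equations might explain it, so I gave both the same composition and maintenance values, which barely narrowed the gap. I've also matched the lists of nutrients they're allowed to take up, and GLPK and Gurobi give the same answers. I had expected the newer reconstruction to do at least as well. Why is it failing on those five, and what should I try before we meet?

The likeliest cause is a loop through an unsupported mitochondrial aspartate transport reaction in iAZ900. It probably supplies energy without respiration, which matters most under oxygen limitation, where fermentation yields only two ATP per glucose.

Find that transporter by its equation, leaving the genuine aspartate-glutamate exchanger intact. Set its bounds to (0, 0) and rerun all twelve. The five should fall while the seven barely move. iMM904 has the reaction too, but blocking it there should change little.

If an excess remains, test energy in both models. Close all uptakes, set maintenance to zero and maximize ATP hydrolysis, which should give zero. Then allow one unit of glucose without oxygen, expecting about two ATP. Inspect parsimonious solutions for that test and your worst culture for fluxes far above glucose uptake, reversed ATP-consuming reactions or proton transport cycles driving ATP synthase.

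If ATP looks right, compare predicted and reported byproducts for the worst culture. Too little glycerol alongside an unexpected reduced product suggests a false NADH sink, which you can test by closing that secretion. Check the actual oxygen flux too, in case the bound missed its intended reaction.

Failing that, revert the reactions and bounds that differ from iMM904 in halves until the gap disappears. Correct the culprit's direction or stoichiometry, then rerun all twelve.

When we meet, bring a plot of growth error against the glucose-to-oxygen ratio, with and without the block. If the gap remains, add the ATP yields and that culture's exchange fluxes. They should be enough for us to narrow it down.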